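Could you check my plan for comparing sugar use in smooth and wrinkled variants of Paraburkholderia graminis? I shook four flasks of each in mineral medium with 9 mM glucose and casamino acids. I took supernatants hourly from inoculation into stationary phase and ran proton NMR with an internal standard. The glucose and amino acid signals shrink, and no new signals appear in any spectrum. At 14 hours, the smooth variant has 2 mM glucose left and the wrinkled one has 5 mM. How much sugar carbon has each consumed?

Go ahead and calculate consumption directly from glucose loss. At 14 hours, the smooth variant has consumed 6 × (9 − 2) = 42 mmol of sugar carbon per litre, and the wrinkled variant has consumed 6 × (9 − 5) = 24.

This calculation fails when aerated bacteria of this group oxidize glucose to gluconate or 2-ketogluconate and leave it in the medium, which can happen even without an annotated glucose dehydrogenase. Those acids retain all six carbons and must then be added to the remaining glucose. However, either would have given new proton NMR signals. You saw none, and your hourly series covers the period when a temporary buildup would have occurred. Glucose loss is therefore a reasonable estimate of uptake, and you need no further assay.

Do the subtraction for each flask, using the measured starting concentration, and report the difference between variants with its confidence interval. Plot consumption against biomass as well as time to see whether the smooth variant is simply further along in growth. Your figures include respired carbon as well as carbon built into cells.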